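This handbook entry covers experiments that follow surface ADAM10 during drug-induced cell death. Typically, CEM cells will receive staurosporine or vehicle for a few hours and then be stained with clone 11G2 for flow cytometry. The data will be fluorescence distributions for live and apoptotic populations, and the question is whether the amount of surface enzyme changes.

1. Measure ADAM10 independently of the 11G2 epitope before claiming loss. Staurosporine-induced apoptosis nearly eliminates 11G2 staining in CEM cells while ADAM10-dependent CD43 shedding increases, and this clone cannot distinguish hidden from missing protein.
2. Stain parallel, unfixed aliquots with 11G2 and a knockout-validated antibody binding an extracellular site outside 11G2's target, the disintegrin domain.
3. Divide apoptotic by live signal, both background-subtracted, to make the antibodies comparable.
4. If only 11G2 falls, try the second antibody as its replacement. If both fall, check for real loss by surface biotinylation of sorted cells.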